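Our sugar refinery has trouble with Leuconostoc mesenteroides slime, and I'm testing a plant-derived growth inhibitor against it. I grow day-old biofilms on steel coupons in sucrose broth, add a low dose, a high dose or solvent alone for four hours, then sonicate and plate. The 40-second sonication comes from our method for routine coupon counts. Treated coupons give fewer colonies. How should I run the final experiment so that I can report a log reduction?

Establish first that treated and solvent-only slime break into equally small units. A colony can arise from one cell or from a lump of hundreds, so an inhibitor that tightens the slime can appear to kill it.

There is a precedent in Streptococcus mutans, which also makes glucan from sucrose. Some growth inhibitors make its established biofilms resist sonication within hours, apparently through a surface protein that grips the matrix. That evidence is limited to one strain background in the laboratory, and I can't say whether Leuconostoc behaves similarly. The following pilot will tell you.

1. Prepare spare coupons at both doses and with solvent alone, keeping the biofilm age and exposure time unchanged.
2. Sonicate coupons from each group for totals of 40, 80, 120 and 160 seconds. Work in 10-second bursts with 10-second rests, in a fixed volume of ice-cold buffer.
3. Examine no fewer than three microscope fields per suspension in transmitted light. Record the share of total cell area lying in objects larger than a pair. Note any thick lumps, because area undercounts their cells.
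4. Identify the group that is slowest to disperse, and take the shortest time that works for it. This decision matters most, and that time now applies to every coupon.
5. Make sure the clumped share is similarly small in all groups. Plate the solvent controls across the series as well, to confirm that the added sonication is not killing cells.
6. Run the final experiment and calculate log reduction as log10(control CFU per coupon) minus log10(treated CFU per coupon).
7. To learn whether the inhibitor changes cohesion, sonicate another set just long enough to disperse the controls and compare the remaining lumps.

If everything is already dispersed at 40 seconds, your existing method stands. If treated counts rise with longer sonication while control counts hold steady, part of your original reduction came from incomplete dispersal.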